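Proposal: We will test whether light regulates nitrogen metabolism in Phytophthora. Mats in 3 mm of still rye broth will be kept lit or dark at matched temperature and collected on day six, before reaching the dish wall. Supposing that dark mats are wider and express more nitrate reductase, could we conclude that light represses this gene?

Review: Your groups would make unequal demands on equal rations, and unrecognised underfeeding readily poses as a treatment effect. Separated, early-weaned mouse pups show raised stress hormone on low-protein gel but little change on chow, so their "separation response" is possibly dietary. Here the wider mats may simply exhaust their amino acids sooner. Depleted Phytophthora expresses more nitrate reductase, so light could get credit for an effect of hunger.

Free surface is no reassurance. Half the free amino acids can be spent at one-fifth coverage, and growth outlasts the supply. Please pilot both lighting conditions, assaying spent against uninoculated broth, and harvest each while about half or more remains. Confirm similar residual concentrations, dish by dish, before attributing any difference to light.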